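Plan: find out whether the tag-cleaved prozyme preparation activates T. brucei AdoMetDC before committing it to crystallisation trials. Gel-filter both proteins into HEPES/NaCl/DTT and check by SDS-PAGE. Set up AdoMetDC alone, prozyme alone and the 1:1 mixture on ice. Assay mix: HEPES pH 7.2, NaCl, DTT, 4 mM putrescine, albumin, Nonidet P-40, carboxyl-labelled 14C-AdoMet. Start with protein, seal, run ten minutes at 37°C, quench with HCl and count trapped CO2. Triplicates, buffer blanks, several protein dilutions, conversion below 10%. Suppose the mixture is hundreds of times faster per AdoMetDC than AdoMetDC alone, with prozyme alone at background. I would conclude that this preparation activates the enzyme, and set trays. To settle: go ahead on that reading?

Decarboxylation releases the labelled carbon of AdoMet as CO2, so trapped counts are a direct measure of the reaction. At pH 7.2 much of that product stays dissolved as bicarbonate, but the acid quench drives it into the gas phase for capture in the sealed vessel. Unreacted AdoMet is nonvolatile and stays behind. Leakage or incomplete trapping would lower the counts, with no evident reason to favour the mixture by hundreds of times, while buffer blanks cover volatile impurities and spontaneous breakdown.

A decarboxylase carried over from the expression host could release the same label. However, it should also be active in the prozyme-only reaction, which is at background. Prozyme might instead protect dilute AdoMetDC from adsorption or oxidation, but albumin, detergent and DTT already provide that protection. Putrescine can stimulate the enzyme, yet it is present equally in every reaction, and gel filtration makes small-molecule carryover an unlikely explanation.

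The exact size of the effect is less certain than its existence. AdoMetDC alone may give counts close to the blank, making the ratio imprecise, but that would not erase a large signal from the mixture. Low conversion limits substrate depletion and product inhibition, and the dilution series should expose dissociation of the complex. Incomplete formation of the enzyme's pyruvoyl group would reduce activity rather than imitate activation by prozyme.

Strong activation does not show that every prozyme molecule is competent, or that the complex will crystallise. The proposed conclusion claims neither, and gel filtration with SDS-PAGE provides a reasonable check against gross aggregation, degradation or residual tagged protein.

On the stated result, go ahead and set trays as planned. The risk that an artefact explains so large an increase is low, and the conclusion that this preparation activates AdoMetDC can be held with high confidence.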